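A blank is supposed to tell you what happens without the thing you're studying. To measure ATP synthase's contribution in starved Zymomonas bacteria, you might subtract a mutant lacking its catalytic part. But that mutant is also poor at making ATP in other ways, nobody knows why, and you risk crediting the synthase with too much.

Now take ThsA, a bacterial enzyme that destroys the metabolite NAD+ on receiving a signal. Damage its sensor, express it in leaves, and you'd expect a quiet control. It can kill the tissue, possibly because the sensor also keeps it switched off. The mechanisms differ, but in both cases the reference has acquired an unplanned property.

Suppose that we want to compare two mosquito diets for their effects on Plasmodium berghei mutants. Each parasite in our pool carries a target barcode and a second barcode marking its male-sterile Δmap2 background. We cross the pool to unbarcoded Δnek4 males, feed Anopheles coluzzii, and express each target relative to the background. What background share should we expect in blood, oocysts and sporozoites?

You'll want to say half, everywhere. Notice, though, that our reference is again a mutant, trusted to differ in only one respect. Male sterility is the change we ordered, like the missing synthase or the deaf sensor. Normal development after fertilization is what we've taken on faith.

Our examples can't tell us which way this goes. For that we need the parasite evidence, which is sparse but points downward. Expect a tight 50% in blood, then a lower and very variable share at both mosquito stages, possibly from defective sporozoite development. Divide by that, and targets seem to flourish in some cages. You might well credit the diet.

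So choose Δhap2, and test it on both diets first. Sample the blood that you feed, midguts at about day 12, and glands at day 21. In each replicate, work out background reads as a fraction of background plus target reads. Blood shows you how much scatter to tolerate. If the mosquito values drop from half, or spread much more widely, change the donor.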